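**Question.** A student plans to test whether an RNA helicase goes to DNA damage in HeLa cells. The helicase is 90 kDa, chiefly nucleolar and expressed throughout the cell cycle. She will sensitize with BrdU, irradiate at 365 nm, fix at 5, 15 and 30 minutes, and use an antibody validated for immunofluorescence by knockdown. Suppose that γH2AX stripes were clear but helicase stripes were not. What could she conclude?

**Model answer.** A failed antibody is the obvious explanation, but this one is validated for staining. The weakness lies in drawing a negative conclusion about one location while the bulk of the protein occupies another. An intense depot distracts from modest accumulation elsewhere, and probably withholds molecules that could otherwise accumulate. Nucleoli could do this to the helicase, producing a false negative. She could conclude only that recruitment was undetected under these conditions.

The nucleolar protein EXOSC10 presents this difficulty. Its stripes are hard to see unless it is first dispersed into the nucleoplasm with 40 nM actinomycin D for one hour before irradiation. The dose must remain selective for RNA polymerase I, since polymerase II inhibition impairs EXOSC10 recruitment and could create a second misleading negative.

Whether the helicase responds similarly requires its own pilot. She should try that pretreatment, verify redistribution in undamaged cells, check γH2AX with drug alone, and use ethynyl uridine to test that nucleoplasmic transcription continues. She should then score helicase-positive γH2AX stripes in treated and drug-free dishes side by side.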